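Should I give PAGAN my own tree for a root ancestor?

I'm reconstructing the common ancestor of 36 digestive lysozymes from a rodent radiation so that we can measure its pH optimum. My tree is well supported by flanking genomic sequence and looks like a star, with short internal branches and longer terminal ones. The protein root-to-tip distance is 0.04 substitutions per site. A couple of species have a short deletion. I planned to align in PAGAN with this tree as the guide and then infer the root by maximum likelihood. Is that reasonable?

Yes, go ahead with that plan.

A correct guide tree can worsen root reconstructions from PAGAN or Clustal Omega, but that problem belongs to hard alignments. It arises when a star-like family has diverged by around one substitution per site from root to tip, with indels approaching one per twenty substitutions. Gaps then have many plausible positions, and homologous residues get scattered into separate columns, which probably inflates the ancestor. For such a family, MAFFT L-INS-i would be the first choice, with tree-guided PRANK for comparison.

Your distance is 0.04, about a twenty-fifth of that depth. Each lysozyme retains roughly 96 percent of the root's residues, so long matching stretches anchor the alignment on either side of a deletion. A star-shaped tree does not create the difficulty by itself, and aligners usually perform much alike on proteins this close.

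Proceed in the ordinary way.

1. Confirm that the sequences are complete and that their names match the tips of your rooted tree.
2. Run PAGAN with that tree as its guide.
3. Look over the alignment, especially around the deletion, as you would to catch any annotation error. Keep all the columns.
4. Fit a protein substitution model and run marginal reconstruction on the same tree. Use likelihood-based indel inference to decide whether the deleted segment was present at the root.
5. Take the most probable amino acid at each position inferred to be present, and keep the posterior probabilities. Check that the resulting length resembles that of the living proteins.
6. Where a second amino acid has substantial support, particularly near the active site or where it changes the charge, consider expressing that variant too.

You have no need for an aligner benchmark here. Your effort is better spent checking whether the pH optimum holds across the few plausible versions of the ancestor.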